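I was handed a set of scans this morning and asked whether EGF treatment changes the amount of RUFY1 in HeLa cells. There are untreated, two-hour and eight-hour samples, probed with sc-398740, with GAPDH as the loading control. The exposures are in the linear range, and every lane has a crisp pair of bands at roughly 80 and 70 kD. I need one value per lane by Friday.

I must draw my box around the 80 kD band alone. Summing is tempting because RUFY1 has isoforms at both sizes, but this antibody's 70 kD band in HeLa persists after knockdown. That non-specific signal would mute any EGF response.

I will subtract background taken clear of both bands, divide by GAPDH, and scale to the untreated mean. My column heading will be "long-isoform RUFY1", since I have not measured the total. The supporting evidence is narrow, so I will request a knockdown lane to confirm it with our vial.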